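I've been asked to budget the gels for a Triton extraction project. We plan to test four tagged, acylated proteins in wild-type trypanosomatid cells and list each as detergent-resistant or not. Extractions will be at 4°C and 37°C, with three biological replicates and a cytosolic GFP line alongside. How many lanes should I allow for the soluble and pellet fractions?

The count depends on whether two extreme conditions are enough. Extremes can flatten differences, because a response at its limit stops following the property underneath. If I were comparing strength of association between strains, that would matter: weak and strong association can both survive cold Triton and both give way at 37°C.

But I have one strain, and each protein gets a yes or a no. Sorting proteins this way is exactly what the two temperatures do well, so the standard design stands.

Five lines, two temperatures and two fractions make twenty lanes per replicate, or sixty altogether, plus markers. I'll list a protein as detergent-resistant if it pellets cold and dissolves warm while the GFP stays soluble.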